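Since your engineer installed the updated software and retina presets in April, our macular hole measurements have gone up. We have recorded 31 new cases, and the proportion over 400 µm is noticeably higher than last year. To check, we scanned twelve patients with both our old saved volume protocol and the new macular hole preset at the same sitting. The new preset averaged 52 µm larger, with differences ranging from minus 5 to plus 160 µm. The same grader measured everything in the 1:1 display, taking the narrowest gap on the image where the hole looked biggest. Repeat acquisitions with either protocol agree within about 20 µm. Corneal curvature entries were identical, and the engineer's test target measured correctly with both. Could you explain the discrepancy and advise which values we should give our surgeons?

The likeliest explanation is that the new preset cuts the holes in different directions. If it is radial and your old volume is a horizontal raster, choosing the biggest-looking image now finds the long axis of an oval hole, which is usually not horizontal. Round holes would agree and oval ones would read larger, which fits differences running from essentially zero to 160 µm. Please confirm the pattern and line spacing in both protocols, as I haven't seen your settings.

Your twelve pairs should distinguish the possibilities:

- If direction is responsible, the horizontal line of the new scan will match the old value, and the largest differences will occur at other angles. An en face view should show those holes to be oval.
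- If the new horizontal line still reads larger, the old slices probably straddled the widest part. This matters mainly with small holes and spacing above about 100 µm, although your good repeatability makes it less likely. A dense horizontal volume at about 30 µm spacing should remove that part of the difference.
- If matching slices through the same location still disagree, send us the anonymized raw exports, both protocols and the software version to investigate. A calibration fault is unlikely, given the correct test target and the unevenness of the differences.

If the preset is radial and well centered, give your surgeons the new value, labeled with its scan pattern and angle, since the minimum diameter is the narrowest gap in the hole's widest meridian. Put the horizontal value beside it, as that is most comparable with last year's figures and with much of the evidence behind the 400 µm threshold. Radial sizing is not known to predict closure better, so they should see both. If the old spacing proves too coarse, take the horizontal value from the new scan or a dense volume, because the old one will be an underestimate.

Please don't subtract 52 µm as a correction, since the effect depends on the individual hole. Instead, add horizontal measurements for the 31 cases from the stored scans, starting with anyone awaiting surgery whose value exceeds 400 µm. Tell the surgeons that the method changed in April, and that earlier holes reading just under a cutoff might have measured above it on the new preset.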